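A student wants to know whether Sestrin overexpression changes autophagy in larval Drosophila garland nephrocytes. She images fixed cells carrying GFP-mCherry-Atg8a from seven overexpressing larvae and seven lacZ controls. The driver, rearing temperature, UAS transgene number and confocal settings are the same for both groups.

These images show whatever reporter has escaped degradation, which seems very rapid in nephrocytes.

**Should she count red puncta?** No. Large autophagosomes are not readily visible, and mCherry is erratic.

**What should she calculate?** She should average background-subtracted, whole-cell GFP for each larva and divide by the control mean.

**What would a value below one mean?** It would suggest more autophagy, because autophagy consumes the reporter. Findings vary among labs, so she should check that Tor knockdown dims her cells and Atg5 knockdown brightens them.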